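To find where a chloroplast protein belongs, botanists express a fluorescent version in isolated leaf cells. After the customary night in darkness, however, a protein bound for the internal membranes can still be in the surrounding fluid, probably because insertion needs a proton gradient generated by light.

Cell biologists meet a similar obstacle when they use rapamycin to draw a tagged protein to a membrane anchor. The actin regulator DAAM1 hardly moves, apparently held back by filaments, and so seems to do nothing there. In both cases, successful synthesis conceals an unfinished journey.

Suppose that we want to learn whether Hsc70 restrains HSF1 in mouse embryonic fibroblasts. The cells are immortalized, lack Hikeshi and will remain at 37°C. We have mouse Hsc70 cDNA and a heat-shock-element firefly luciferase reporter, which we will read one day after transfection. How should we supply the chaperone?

This protein, too, is made in one place and needed in another. Hikeshi carries Hsc70 into the nucleus, so its absence, like darkness or a filament tether, should leave the protein short of its destination. Nuclear HSF1 would then seem indifferent to it.

The parallels do not predict a further complication. In Hikeshi-knockout HeLa cells, overexpressing ordinary Hsc70 actually increases reporter light, perhaps because it protects luciferase, a cytoplasmic client. In fibroblasts, this is a suspicion to test.

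Do not rely on abundance to replace the carrier. Give Hsc70 a classical nuclear localization signal, which uses importins instead. Titrate it beside untargeted and export-tagged versions, and image all three. To detect enzyme protection, measure how much constitutively expressed luciferase activity survives two hours in 25 μg/ml cycloheximide, with and without added chaperone. Conclude repression only if endogenous HSF1 target transcripts fall along with the light.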